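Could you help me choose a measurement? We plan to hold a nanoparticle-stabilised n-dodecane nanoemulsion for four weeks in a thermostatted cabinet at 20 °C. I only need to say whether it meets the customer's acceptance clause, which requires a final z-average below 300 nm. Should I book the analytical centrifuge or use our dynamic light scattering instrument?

Temperature swings needn't concern you, given the cabinet. What catches my eye is that one average will speak for many droplets of different sizes. That misleads when a steady average is taken to mean a steady population. In emulsions like yours, for reasons still unknown, the z-average can barely move for weeks while the distribution broadens, so a claim of stability calls for a method that separates sizes.

Your clause, however, is written in terms of the z-average itself. The droplets may well broaden in size, but discovering that would not change whether the number is below 300 nm, and the centrifuge doesn't measure that number. Use light scattering with your usual dilution and replicates, and report the four-week z-average against the limit.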